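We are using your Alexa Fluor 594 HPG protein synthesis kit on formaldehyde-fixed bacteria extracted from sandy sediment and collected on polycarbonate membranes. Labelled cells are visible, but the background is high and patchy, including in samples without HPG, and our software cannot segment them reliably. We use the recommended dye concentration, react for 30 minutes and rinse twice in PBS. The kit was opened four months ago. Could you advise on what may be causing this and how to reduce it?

The likeliest cause is dye sticking to mineral particles and organic matter, which two PBS rinses will not remove. Try five- to tenfold less dye azide, keeping the other components unchanged. Block with 3% BSA in PBS for 30 minutes beforehand, then follow the reaction with three 10-minute PBS washes and 20 minutes in 50% ethanol, using several millilitres each time.

Dye aggregates or drying can also leave patches. Spin the dye stock at full speed for five minutes, pipette from the top, and keep the membrane wet throughout. If you embed the membranes in agarose, do so only after the click reaction and washes, as it may retain dye. The other main possibility is sediment autofluorescence, which washing will not fix.

To distinguish these, image a no-HPG sample without dye, the same sample with dye, and a clean membrane with dye, all at one exposure. Background without dye indicates autofluorescence, patches on the clean membrane indicate aggregates or membrane binding, and background only on the stained sample indicates binding to sediment. Include an HPG-labelled piece to confirm that the signal survives your changes.

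For autofluorescence or persistent binding, load less extract or separate the cells over Nycodenz, checking recovery because some will be lost. If the membrane itself is bright, try transferring the stained cells to a slide coated with 3% gelatine, again checking recovery. Segmenting on DAPI and measuring Alexa Fluor 594 within those outlines, with local background subtraction, should also help.

Four months is unlikely to be a problem with correct storage, but replace the buffer additive if it has turned yellow or brown.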